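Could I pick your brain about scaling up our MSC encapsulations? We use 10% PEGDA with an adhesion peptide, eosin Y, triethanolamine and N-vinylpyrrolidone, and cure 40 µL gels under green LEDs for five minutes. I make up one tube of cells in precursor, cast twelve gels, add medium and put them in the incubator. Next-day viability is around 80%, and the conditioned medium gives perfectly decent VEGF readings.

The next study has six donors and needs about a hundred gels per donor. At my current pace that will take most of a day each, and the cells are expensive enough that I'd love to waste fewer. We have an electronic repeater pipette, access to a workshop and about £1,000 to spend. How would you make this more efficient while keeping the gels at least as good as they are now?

I'd spend the money on curing in parallel and mix the cells in small batches just before casting. Triethanolamine, N-vinylpyrrolidone and uncured PEGDA are hard on cells, so one tube for a hundred gels would leave the last ones worse off.

Have the workshop build a fan-cooled green LED array, around 520 nm, covering a whole plate at fixed height, plus moulds for 24 gels. Allow roughly £300 for the light, £200 for moulds and the rest for a power meter and tips. Match your present irradiance at every position, check for heating, and keep the five minutes and gel geometry unchanged.

Make one cell-free master mix per donor, check its pH and keep it dark, since room light activates eosin. Split the cells into four or five aliquots in medium, pelleting and resuspending each only when needed. Each 24 gels takes 960 µL plus about 10% spare. Dispense slowly with a small positive displacement repeater tip, remix before filling, return priming shots to the tube and add medium straight after curing. Change it after 30 to 60 minutes to remove residuals.

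Casting should then take about 90 minutes per donor. Pilot with spare cells, comparing viability and VEGF per unit DNA in first, last, centre and edge gels against your current method.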